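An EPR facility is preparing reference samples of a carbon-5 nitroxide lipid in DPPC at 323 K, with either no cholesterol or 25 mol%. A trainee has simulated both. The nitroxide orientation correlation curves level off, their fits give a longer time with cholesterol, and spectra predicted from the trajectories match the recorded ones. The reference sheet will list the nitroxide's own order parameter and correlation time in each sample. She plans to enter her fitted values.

**When can a label's slowdown give the wrong impression?**

Trouble arises when it is assigned to the surrounding unlabelled lipids. In simulated fluid DPPC, cholesterol can roughly double an upper-chain nitroxide's correlation time while the host segment gains order with little change in time. Estimating the host's time from its order through a cone model with fixed diffusion also misleads, because it predicts a speed-up. Results differ among laboratories, so anyone needing host times should fit them directly and check against NMR relaxation.

**Does that difficulty affect this sheet?**

No, because the sheet describes the nitroxide itself. The same molecule was simulated, fitted and observed by EPR, and nothing is being inferred about its neighbours. Its slowdown is exactly what the facility wants to document.

**What should the trainee enter?**

She should enter her values as planned. The order parameter is the square root of each curve's plateau, and the effective time is the weighted mean of the fitted decay times, wτ1 + (1 − w)τ2. The matching spectra support those values. Each entry should state the label position, composition and temperature.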